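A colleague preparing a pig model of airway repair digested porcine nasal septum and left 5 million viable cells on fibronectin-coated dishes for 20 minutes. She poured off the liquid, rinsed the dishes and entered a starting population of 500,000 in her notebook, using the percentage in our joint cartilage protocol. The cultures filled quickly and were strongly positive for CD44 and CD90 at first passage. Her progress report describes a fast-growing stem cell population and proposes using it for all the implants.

The report depends on a starting number that was never measured. In human septal digests, about half the cells can attach within 20 minutes, far above the articular rate of roughly 10% or a progenitor frequency near 1%. If pig septum behaves similarly, she began with about five times as many cells as she recorded, and credited them with more than two doublings that never happened. The human figure comes from one laboratory, findings elsewhere are mixed, and it does not establish a yield for pigs. She should check by repeating the work as follows.

1. Make a provisional estimate of 0.55 times viable input, allowing 35–70% until she has porcine counts. That gives 2.75 million cells, possibly 3.5 million. CD49e staining is no shortcut, since it fails to predict human septal attachment.
2. Divide by seeding density and prepare for the upper figure. At 5,000 cells/cm², she needs 550–700 cm², or up to ten T75 flasks.
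3. Pool and count the supernatant and rinses, and subtract that count from the input. Lost cells will be scored as attached, so she should also count microscope fields on the dishes.
4. Grow the unattached cells and an unsorted aliquot alongside the attached cells, comparing them at the same passage. In human material, overall growth is similar.
5. Stain before and after culture. Human septal cells become largely CD44 and CD90 positive with or without selection, so her staining cannot establish enrichment. She should also differentiate all three populations towards bone, fat and cartilage, because evidence on the potency of unattached cells conflicts.
6. Measure glycosaminoglycan and matrix staining after 21 days in alginate, using several animals. Include collagens I and II, since collagen findings also disagree. Attached human cells have no established matrix advantage over unsorted cells.

Unless a benefit emerges, unsorted digest is a sensible choice for the implants. A progenitor claim would need low-density cloning and evidence of sustained proliferation.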